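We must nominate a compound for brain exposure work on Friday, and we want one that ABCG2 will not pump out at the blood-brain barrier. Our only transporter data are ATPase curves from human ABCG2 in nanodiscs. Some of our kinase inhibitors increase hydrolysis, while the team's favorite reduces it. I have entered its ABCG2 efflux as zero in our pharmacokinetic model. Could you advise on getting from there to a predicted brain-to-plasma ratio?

Replace that zero with a transport measurement before predicting exposure. A pumped drug reduces hydrolysis whenever its cycle is slower than the empty one, and empty ABCG2 runs fast in nanodiscs. Topotecan, a real substrate, slows it there despite stimulating it in liposomes. Your favorite could behave likewise, although how often this happens is unknown. Repeat its curve in proteoliposomes and, most importantly, measure each finalist's flux in both directions across ABCG2-expressing monolayers, with and without Ko143. Build the model on those fluxes, since ATP consumption cannot supply an efflux rate.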